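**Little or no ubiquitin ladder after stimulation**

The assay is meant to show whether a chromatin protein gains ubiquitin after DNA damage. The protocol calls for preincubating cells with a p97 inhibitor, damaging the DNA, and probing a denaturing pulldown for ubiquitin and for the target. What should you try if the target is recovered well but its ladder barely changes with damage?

**Possible cause:** The preincubation may be suppressing the modification. In human cells, an hour with either the p97 inhibitor NMS-873 or the proteasome inhibitor MG132 sharply reduces UV-induced DDB2 ubiquitylation. Swapping one drug for the other is therefore no dependable fix. Abundant target on chromatin is no reassurance either, since NMS-873 makes DDB2 build up at lesions while its overall ubiquitylation drops.

**Test:** The effect varies between laboratories, so check it on your own target.

1. Prepare two vehicle dishes and two inhibitor dishes, and damage one of each.
2. Process all four together and run them on one blot.
3. Calculate ubiquitin signal divided by recovered target for each lane.
4. Scale these ratios so that undamaged vehicle equals 1.
5. Compare the rise caused by damage in the two pairs.

**Action:** If the rise is preserved or larger with the drug, you can retain it and move on to checking damage dose and harvest time. If the drug shrinks the rise, remove the preincubation from your ubiquitylation protocol.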